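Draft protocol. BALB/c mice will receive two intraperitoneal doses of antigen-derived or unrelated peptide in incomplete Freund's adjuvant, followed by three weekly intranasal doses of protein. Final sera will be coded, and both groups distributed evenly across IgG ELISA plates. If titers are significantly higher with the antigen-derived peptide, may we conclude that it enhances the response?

Comments. Plate variation is no threat, given the balanced layout. The weak point is a negative control that is presumed harmless and never measured against its own absence. Any loss that such a control causes gets booked as a gain for the treatment.

Here, lower titers in the unrelated-peptide mice would read as successful priming. Such a peptide can suppress later IgG about threefold, even without homology or a detectable response to priming itself, although the frequency and mechanism are unsettled. As drafted, you could say only that the groups differ. To say more:

1. Add a concurrent adjuvant-only group, with identical protein doses.
2. At the final time point, measure responses to the unrelated peptide, and compare that group's antigen-specific cytokines with those of the adjuvant-only mice.
3. Compare all three groups' log10 titers by ANOVA with Tukey intervals.
4. Conclude enhancement only if the test peptide surpasses both controls. If it matches adjuvant alone and the unrelated peptide falls short, conclude that the control suppressed the response.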